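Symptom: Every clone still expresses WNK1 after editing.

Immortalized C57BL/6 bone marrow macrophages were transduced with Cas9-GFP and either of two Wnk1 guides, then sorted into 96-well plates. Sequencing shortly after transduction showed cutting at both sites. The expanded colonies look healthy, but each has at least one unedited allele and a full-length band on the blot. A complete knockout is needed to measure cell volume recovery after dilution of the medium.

Likely cause: The parent's NLRP3 inflammasome is probably eliminating the nulls. WNK1 responds to falling chloride by activating cotransporters that bring chloride and potassium back in. Without it, ion loss favors NLRP3 activation and pyroptosis. Sorting earlier or rescuing small colonies leaves this pressure in place. Heterozygotes will not serve, since one allele still holds NLRP3 in check.

Remedy: Change the parent line before repeating the edit.

1. Establish whether any readout requires the inflammasome. Volume recovery usually does not.
2. Obtain immortalized macrophages deficient in NLRP3, ASC or caspase-1. You can also disrupt one of those genes yourself and verify that LPS followed by nigericin no longer releases IL-1β. Removing RIPK1 is not an alternative.
3. Introduce lentiviral Cas9-GFP with Wnk1 exon 1 guides, sort the green cells and grow single clones.
4. Screen 30–40, expecting around a fifth to be null. For a null frequency p and n clones, the probability of at least one is 1 − (1 − p)^n. Revise p after the first batch.
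5. Verify candidates by sequencing and immunoblot, using a gradient gel and overnight cold transfer for this large protein.
6. Measure volume against control clones from the same deficient parent. Include propidium iodide, because pyroptotic swelling can resemble failed recovery.

If the inflammasome is required: Immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2 and expand them first. Give 4-hydroxytamoxifen for 48 hours at a dose chosen by immunoblot, then assay promptly beside treated controls, without cloning.

Caution: The evidence is limited, and death during cloning is an inference. Rare nulls may still arise in a normal line, and primary nulls are viable. To test the explanation, edit both parents together and check that their initial editing is similar before comparing null yields.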